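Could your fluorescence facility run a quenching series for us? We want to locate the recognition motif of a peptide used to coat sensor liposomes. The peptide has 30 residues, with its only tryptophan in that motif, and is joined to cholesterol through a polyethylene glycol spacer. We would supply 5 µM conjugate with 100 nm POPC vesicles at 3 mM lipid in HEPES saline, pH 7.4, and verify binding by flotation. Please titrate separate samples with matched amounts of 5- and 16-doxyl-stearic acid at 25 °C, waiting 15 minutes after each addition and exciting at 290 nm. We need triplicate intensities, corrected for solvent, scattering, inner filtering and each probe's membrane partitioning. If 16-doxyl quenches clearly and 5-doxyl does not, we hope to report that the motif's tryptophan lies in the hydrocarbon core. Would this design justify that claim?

Flotation will establish that the conjugate is attached to vesicles, but cholesterol can accomplish that while the peptide remains in water on its spacer. The location of the motif therefore rests entirely on quenching. A single tryptophan makes the signal unambiguous, and the proposed corrections cover the main optical errors and unequal uptake of the probes.

The inference also requires each nitroxide to stay near its nominal depth. In fluid POPC, the somewhat polar doxyl group near the end of a flexible chain can bend back towards the interface, so 16-doxyl can quench a shallow residue. Moreover, quenching extends over distances comparable to the separation of the two labels. A buried tryptophan would ordinarily be quenched by both, to different degrees. Complete silence from 5-doxyl would itself need explaining.

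One explanation lies in what the probes do to the membrane. Both are fatty acids, partly ionized at pH 7.4, and useful quenching generally takes several mole percent. They will make the neutral POPC surface negative and alter its packing. A tethered peptide, particularly a cationic one, could then settle onto the interface, where tryptophan often becomes brighter. That gain could cancel quenching by 5-doxyl, while a mobile 16-doxyl label still produced a net loss. This requires the probes to differ in their perturbation or quenching efficiency, which matching their membrane concentrations does not exclude. Without the sequence its likelihood is hard to judge, but it would give the hoped-for pattern reproducibly, from a motif that normally sits in water.

The design alone would therefore not justify the claim, although burial remains possible. The facility should first examine vesicles containing no fatty acid, recording the emission spectrum and acrylamide quenching against the unconjugated peptide in buffer. A marked blue shift and strong protection would make the doxyl series worth running as supporting evidence of depth. A water-like spectrum and ready quenching would indicate that the motif is exposed on the liposomes actually used for sensing.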